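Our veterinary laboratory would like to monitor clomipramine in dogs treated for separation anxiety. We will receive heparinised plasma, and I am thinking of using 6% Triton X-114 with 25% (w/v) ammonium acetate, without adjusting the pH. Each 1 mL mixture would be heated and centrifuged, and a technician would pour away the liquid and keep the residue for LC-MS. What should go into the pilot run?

Make the pilot show where the extract sits before anybody pours. In human EDTA plasma near neutral pH, these reagents can form three layers at 20–30% salt, with the surfactant sandwiched in the centre. Pouring then leaves the lowest aqueous layer behind, and since the extract amounts to only about 100 µL, even a little dilutes it appreciably. In heparinised dog plasma, that is something to anticipate and look for.

Spike blank dog plasma and prepare it at 25% salt, at 10%, and at 10% with ammonia added to about pH 10. After spinning, count the layers and find the viscous one. If it has liquid beneath it, decant the top and try aspirating the bottom with a microsyringe. Retained volume, recovery and matrix effect, set against tubes that were only decanted, will tell you whether this is worthwhile.

In human plasma, 10% gives two layers for a small sacrifice in average antidepressant recovery, and making it alkaline raises recovery by about a third. Adopt the alkaline 10% mixture if your canine tubes show the surfactant at the bottom and adequate recovery.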